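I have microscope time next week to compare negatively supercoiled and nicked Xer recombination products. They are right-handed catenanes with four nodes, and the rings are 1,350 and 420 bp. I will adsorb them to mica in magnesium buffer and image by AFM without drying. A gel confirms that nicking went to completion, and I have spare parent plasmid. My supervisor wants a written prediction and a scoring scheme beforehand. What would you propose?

Predict more clustered crossings after nicking, provided that one control holds. Image your parent plasmid, supercoiled and nicked, in the same buffer. Expect most of the supercoiled form's plectonemic crossings to disappear, because adsorption can convert writhe into twist. If they do, the usual reason for expecting compact supercoiled molecules is largely gone.

The linkage then matters more. It induces positive writhe in your 1,350 bp ring, which, once nicked, readily forms a loop with the small ring around it. Negative supercoiling resists that loop, so an open catenane may still be under torsional stress. This explanation is plausible rather than proven, and your gel-verified samples will test the predicted direction.

For scoring, count each molecule's crossing regions and the branches leaving them. Report open, clustered, taut, bow-tie and unclassified fractions before rejecting anything untraceable, or you will selectively lose the bunched molecules.

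Finally, verify topology where crossings are separate. Use 0.5–1 nm pixels, require contour lengths within about 7% of expectation, and assign the duplex with the wider height profile at half maximum as uppermost.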